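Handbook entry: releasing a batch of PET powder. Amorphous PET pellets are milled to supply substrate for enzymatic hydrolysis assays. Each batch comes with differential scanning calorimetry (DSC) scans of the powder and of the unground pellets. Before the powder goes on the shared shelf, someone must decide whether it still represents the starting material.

1. Use first heatings, because melting erases milling history.
2. Measure the glass transition's heat-capacity step height, ΔCp. Only the readily digested mobile amorphous fraction contributes: MAF = ΔCp/(0.405 J/(g·K)).
3. Calculate the rigid amorphous fraction, RAF = 1 − crystallinity − MAF, because grinding can create this more resistant material without adding crystals.
4. Compare all three fractions with the pellets. Reject powder whose MAF has fallen and RAF has risen beyond measurement uncertainty, since it may digest poorly even with unchanged crystallinity.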